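Does your result belong to the molecule or to the construct? A selective peptide, displayed on phage through a long tagged linker, can cling to wells that lack its target. Phage without the peptide stay clean, since the stickiness needs both parts. The mechanism is unknown, but the pattern is general: an attachment can seem innocent in every control and matter in the final combination.

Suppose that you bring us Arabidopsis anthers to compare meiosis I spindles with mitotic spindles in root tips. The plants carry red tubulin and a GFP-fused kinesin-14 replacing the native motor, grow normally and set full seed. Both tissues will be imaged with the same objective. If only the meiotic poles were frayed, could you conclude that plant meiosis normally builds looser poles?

That inference trusts an attachment outside the circumstances in which it was checked, where it may disturb different contacts. Roots correspond to the clean control phage, and meiosis to the untested combination. Here we would suspect lost function rather than stickiness, so a shorter linker is no assured cure. A weakened motor could be mistaken for a meiotic specialisation.

Tagged fission yeast motors can be clearly defective in meiosis I despite normal growth, mitosis and spore counts. Whether plants share this sensitivity needs testing. Bring plants with the untagged motor too, and film both divisions in matched media through spindle breakdown. Score fraying in each phase, starting with about twenty cells per group. Call it normal only if the untagged plants show it equally, and measure the fusion only in phases that agree.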